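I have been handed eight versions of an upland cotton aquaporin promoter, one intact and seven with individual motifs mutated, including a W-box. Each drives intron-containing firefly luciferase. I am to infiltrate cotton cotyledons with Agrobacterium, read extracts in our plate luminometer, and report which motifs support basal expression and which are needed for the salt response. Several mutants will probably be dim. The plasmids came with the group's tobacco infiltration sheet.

Most people would follow the tobacco sheet and reach for GV3101. In cotton that could cost me around 90% of my signal, leaving a weakened promoter indistinguishable from a dead one. Luciferase depends on DNA delivery just as GUS does, so I expect the same ranking, with LBA4404 about ten times above GV3101 and four times above EHA105. Those are thinly supported GUS figures, so I will check them with my intact promoter.

For basal expression, signal is limiting, so all eight go into LBA4404. For salt regulation, its stronger wound response could hide what I am after, so that entire series goes into EHA105. I will compare constructs only within a strain.

I will bring the cells to OD600 0.8–1.0 in half-strength MS at pH 5.8, with 3% sucrose and 165 µM acetosyringone, degas briefly, add 0.01% Tween 20, and treat all seedlings identically. That recipe suits EHA105, so I must confirm it with LBA4404. Silwet L-77 at 0.03–0.05% stays in reserve, since it boosts wound transcription along with expression.

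Next I need a harvest day. I will try the intact promoter and dimmest mutant at three, four and five days, taking whichever lifts the mutant furthest above background while the cotyledons remain healthy.

Each construct and treatment gets at least three separate seedlings. Extra punches from a cotyledon are only technical replicates. I will calculate light output per milligram of protein and subtract a promoterless control in the matching strain. The intron keeps bacterial expression out of the reading.

Finally, I will run qRT-PCR for the wound marker GhWRKY40, normalized to GhUBQ7, and express induction in inoculated over untreated seedlings as 2^(−ΔΔCt). If the W-box mutant loses activity in LBA4404, I may simply have removed its response to infection. I will want to see that loss again in EHA105 with Tween before calling it normal regulation.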